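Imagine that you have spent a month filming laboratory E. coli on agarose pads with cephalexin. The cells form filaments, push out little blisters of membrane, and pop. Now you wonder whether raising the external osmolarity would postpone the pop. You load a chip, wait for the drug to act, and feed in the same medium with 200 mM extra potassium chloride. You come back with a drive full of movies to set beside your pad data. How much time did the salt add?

Each of those times is produced by a growing bulge. The hole in the wall widens, the radius R increases, and at turgor p the tension, pR/2, climbs until the membrane gives way. On a pad, expect that to take a few minutes. But in a chip, even a gentle current can pluck the bulge off. It stops growing, it lingers, and your stopwatch keeps running on something that is no longer part of the cell.

So your pads cannot tell you what the salt added. You need the same chip, flow rate, drug and switch of medium, with the extra salt left out. If you remember one thing today, make it that control.

Now, how do you score it? Take a frame at least every two seconds, and keep filming, because some bulges may last tens of minutes. Start counting at a fixed radius you can resolve, say 0.2 micrometers. If a cell makes several bulges, use whichever ruptures first.

Keep your eye on the neck. Does a gap open? Does the bulge move on its own? Either means detachment, and you now follow two fates, the bulge's and the body's. If growth stalls, look closer.

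At rupture, stop counting and step back one frame for the radius. Keep a separate count of events shorter than one frame or one second, whichever is longer. If a bulge floats away or outlives the movie, censor it, because you never saw it burst.

Then tell me what fraction detached in each condition, and show me lifetimes with and without them. Could you just delete them? No, because long-lived bulges get more chances to detach, so you must treat detachment as a competing outcome. And since lifetimes are roughly exponential, use bootstrap intervals and distribution-free comparisons.

The evidence here is thin, and we don't know how much of the delay detachment causes. So plot radius against time for your oldest bulges, and see whether growth ends at separation. If attached bulges in your control also outlive those on pads, hunt for other differences between the platforms, and repeat with the flow turned down.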